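A dried blood spot soaked in water gives a red extract, and its content of the metabolite NAD+ can rise even in the freezer. Enzymes probably survive drying and make more from related compounds. Adding acetonitrile before freezing prevents the rise. In general, a sample can go on changing until its chemistry is stopped.

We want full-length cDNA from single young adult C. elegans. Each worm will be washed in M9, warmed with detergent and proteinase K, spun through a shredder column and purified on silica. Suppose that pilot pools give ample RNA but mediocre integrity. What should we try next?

The plan includes an interval when the sample is opened but not stabilised, and whatever remains active then can alter it. The warm lysate corresponds to the watery extract, although here the molecule is broken down, probably by nucleases that have not yet been inactivated. Changing columns would come too late, and long transcripts would still be underrepresented.

This digestion can substantially degrade worm RNA without reducing yield, whatever shearing follows. Bead milling intact worms recovers about as much, essentially intact, so drop the incubation entirely. Start with a 5 mm steel bead in 350 µL of guanidine-based RLT buffer containing 1% beta-mercaptoethanol. Mill immediately for two 2-minute runs at 20–30 Hz, clear by centrifugation and column-purify. Repeat the pilot on triplicate pools of about 30 worms, aiming for an RNA Quality Number of at least 8.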